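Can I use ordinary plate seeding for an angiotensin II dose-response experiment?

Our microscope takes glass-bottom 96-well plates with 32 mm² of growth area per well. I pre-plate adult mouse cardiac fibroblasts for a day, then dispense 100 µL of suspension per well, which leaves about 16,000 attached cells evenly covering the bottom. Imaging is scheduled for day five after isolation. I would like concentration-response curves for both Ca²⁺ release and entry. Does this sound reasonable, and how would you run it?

Best answer: Yes, carry on seeding as you do now.

Ordinary seeding causes trouble with these cells when a small number end up scattered over a large piece of glass. After several days at a few dozen cells/mm², they resemble myofibroblasts, with reduced release and possibly no detectable entry. People avoid that on coverslips by letting 10,000 cells attach in a 10 µL drop before adding more medium.

In your wells, 16,000 attached cells divided by 32 mm² is already 500 cells/mm². That is well above the approximate working target of 300, so a separate drop step would gain you nothing.

Here is how I would run the plate.

1. Seed as planned, mixing the suspension regularly so that all wells receive similar numbers. Fill unused outer wells with sterile buffer to limit evaporation.
2. Change from serum to medium containing 0.01% bovine serum albumin at least 24 hours ahead of the experiment.
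3. Distribute the concentrations across plate positions. Include vehicle wells and 100 nM angiotensin II as a positive control.
4. Load your Ca²⁺ indicator, wash, and place small measurement regions inside individual cells so that neighbors do not contribute.
5. Move each well into Ca²⁺-free solution just before its recording, collect a baseline, and add one concentration. Use a fresh well for each dose because the response desensitizes.
6. When the transient has settled, restore Ca²⁺ to 2 mM while holding the agonist concentration constant. The positive control should show a brief initial peak and then a lower, sustained rise.
7. Measure each phase against its preceding baseline, subtract the corresponding vehicle response, and average within wells.
8. Fit release and entry separately against log concentration, and repeat with independent isolations at the same culture age.

Treat each heart as one biological replicate when you summarize the fitted values.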